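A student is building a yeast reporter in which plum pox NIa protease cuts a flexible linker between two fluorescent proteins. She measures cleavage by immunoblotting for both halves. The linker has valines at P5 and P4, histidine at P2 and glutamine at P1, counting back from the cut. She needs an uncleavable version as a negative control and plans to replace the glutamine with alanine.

**1. How do the fragment bands arise?**

They appear whenever the protease finds an acceptable site. It strongly prefers valine at P4 and a small residue at P1′, just after the cut, but occasionally tolerates an unusual P1. Cuts one residue apart give indistinguishable bands.

**2. Why might her control still be cut?**

Move the cut one residue upstream. The P5 valine becomes P4, histidine becomes P1, and her new alanine supplies a good P1′. She should check every register within two residues of the original cut, flagging valine at P4 paired with alanine, serine, glycine or threonine at P1′, even without glutamine.

**3. What should she build and test?**

She should change both P2 and P1 to alanine, removing the histidine too, and rescan. She should then compare wild-type, single and double mutants with active and inactive protease, accepting a control only if neither fragment appears. Testing matters because the shift was inferred from one plant protein, and the remedy is unproven for plum pox protease.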